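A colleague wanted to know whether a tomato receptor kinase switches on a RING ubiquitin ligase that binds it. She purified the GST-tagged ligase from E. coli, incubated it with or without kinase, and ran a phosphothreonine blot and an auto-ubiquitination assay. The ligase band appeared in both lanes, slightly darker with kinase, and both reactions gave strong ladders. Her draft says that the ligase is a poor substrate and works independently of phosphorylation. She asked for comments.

Neither conclusion follows yet, because nothing shows that her control is unphosphorylated. Bacterial Ser/Thr kinases may modify a recombinant protein, even one with no kinase domain. That phosphate could occupy the target sites and switch the ligase on, leaving the tomato kinase little to do. She should remove it and then try to put it back.

First, she should dialyze the eluate against 1,000 volumes of 20 mM MOPS pH 7.5 and 1 mM DTT, with salt if needed, and save an untreated portion. Next comes lambda phosphatase in its buffer with 1 mM MnCl₂ for two hours at 30°C, at a dose beyond which the phospho-signal falls no further. A mock sample lacking phosphatase should follow every step. She can then repurify the ligase, or add orthovanadate to all samples once she knows the downstream enzymes tolerate it. Heat and EDTA could ruin the zinc-binding RING domain.

She should incubate part of the stripped ligase with kinase for one hour at 30°C in 50 mM HEPES pH 7.9, 10 mM MnCl₂, 1 mM DTT and 0.2 mM ATP, alongside a kinase-dead control. Finally, she should blot all samples, divide phosphothreonine signal by GST signal, and assay equal amounts of ligase, checking that the kinase is not itself ubiquitinated.

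If signal and activity drop with phosphatase and recover with kinase, phosphorylation probably promotes activity. Recovery matters most, since handling damage could also cause a drop. If activity survives verified dephosphorylation, her independence claim holds for this assay. A signal that will not drop suggests nonspecific antibody binding or inaccessible sites.

Evidence for such host phosphorylation is thin, so this comparison must decide the matter for her batch. A strict requirement would also need site mapping and mutagenesis, and regulation in tomato needs its own test.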